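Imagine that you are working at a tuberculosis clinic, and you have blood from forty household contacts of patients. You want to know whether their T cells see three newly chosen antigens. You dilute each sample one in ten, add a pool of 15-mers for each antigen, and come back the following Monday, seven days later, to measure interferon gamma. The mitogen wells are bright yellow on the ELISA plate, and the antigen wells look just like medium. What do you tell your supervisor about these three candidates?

You say that the question is still open. Those cells needed stimulating for days, and enzymes in the blood probably chewed up your peptides early. Mitogen cannot warn you about that. So repeat the week with whole recombinant proteins, low in endotoxin, at five micrograms per milliliter. Keep your pools for overnight work or purified mononuclear cells. Now, this evidence is early, and not every lab sees the effect. Check it yourselves: take a known antigen, both forms, one night versus one week, in sensitized and unexposed people.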